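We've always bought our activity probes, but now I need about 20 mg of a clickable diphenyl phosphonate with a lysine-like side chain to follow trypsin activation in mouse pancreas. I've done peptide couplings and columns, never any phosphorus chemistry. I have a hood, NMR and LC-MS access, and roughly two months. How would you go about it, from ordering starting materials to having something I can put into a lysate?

I'd use the Oleksyszyn three-component reaction, which needs no special phosphorus technique, and allow five or six weeks. Order 5-bromopentanol, sodium azide, Dess-Martin periodinane, triphenyl phosphite, copper(II) triflate, polymer-supported triphenylphosphine and a fluorescent azide. Buy pent-4-ynyl carbamate, or make it from pentynol and trichloroacetyl isocyanate followed by mild hydrolysis.

Carry the side-chain amine as an azide, since mono-Boc aldehydes of this length cyclise, di-Boc condenses very poorly, and removing phthalimide can cleave the phenyl esters. Heat the bromide with aqueous sodium azide at 80 °C for 18 hours. Extract into ether and wash out inorganic azide before any contact with DCM, acid or copper. Small azides can explode, so work small behind a shield and never distil.

Oxidise, then stir about 2 mmol of fresh aldehyde overnight in DCM with one equivalent each of carbamate and phosphite and 10 mol% copper triflate. Run a column. Budget for roughly half converting to racemic product, with phosphorus NMR signals near 18 ppm.

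Reduce with the resin in wet THF for about three days, piloting first, and check that the alkyne and both esters survive. Purify by acidic reverse phase and freeze DMSO aliquots. Avoid exposing the phosphonate to hydroxide or basic methanol.

Test on purified trypsin first, then try 1–20 µM probe in 1 mg/mL lysate for an hour at pH 7.5–8 before clicking. Homogenise cold without protease inhibitors, and use HEPES because Tris slows the click. Include enteropeptidase-activated and AEBSF-pretreated controls. If labelling is weak, an analogue with proline at P2 usually improves potency.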